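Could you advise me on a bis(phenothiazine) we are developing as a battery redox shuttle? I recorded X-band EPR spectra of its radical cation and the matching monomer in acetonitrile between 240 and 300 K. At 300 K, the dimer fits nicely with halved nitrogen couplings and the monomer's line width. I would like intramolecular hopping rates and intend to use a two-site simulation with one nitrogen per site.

That fit does not establish fast exchange or negligible protons. Hopping narrows unresolved proton structure by up to √2, while a finite rate adds broadening that can conceal the narrowing. Your nitrogen-only simulation may therefore fit poorly or overestimate rates.

Record frozen-solution proton ENDOR of both compounds, simulate it, and exchange the largest isotropic couplings alongside nitrogen. At each temperature, refit the monomer's residual width with those protons and negligible exchange, which avoids counting them twice. Fix that width and fit only the dimer's rate. Evidence comes from one dimer, so also fit without protons to gauge your bias.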